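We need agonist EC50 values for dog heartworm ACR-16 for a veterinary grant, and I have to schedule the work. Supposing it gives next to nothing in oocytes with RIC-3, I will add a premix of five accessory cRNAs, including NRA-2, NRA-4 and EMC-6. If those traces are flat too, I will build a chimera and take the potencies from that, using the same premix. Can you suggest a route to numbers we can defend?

Settle the helper mix first, because it could determine whether either construct gives usable curves. In the related Brugia malayi receptor, NRA-2 provides a weak rescue that pooling diminishes or erases. Pools also reduce the current of its chimera. Your premix might therefore undermine both stages, although that needs checking for heartworm.

Split one oocyte batch into receptor plus RIC-3, five groups that each add one candidate, and a group that adds the premix. Record them on the same day with a dependable related receptor, on day two and again on day three. Verify the best condition in a second batch. If every test group is flat, pairs are the first thing to try, as some receptors need combinations.

Should currents remain tiny, try the intracellular loop of a well-expressing relative such as Ascaris suum, and repeat the whole comparison. Report chimera EC50 values as approximate, and look for shifts by comparing the reciprocal chimera with its well-expressing parent.

Schedule the individual additions ahead of any cloning, and use the premix for curves only if no single helper outperforms it.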